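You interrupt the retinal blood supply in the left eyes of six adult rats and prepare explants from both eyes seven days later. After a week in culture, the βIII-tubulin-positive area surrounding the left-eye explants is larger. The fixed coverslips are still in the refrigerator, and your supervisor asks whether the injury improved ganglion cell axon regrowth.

1. Does the larger area answer your supervisor's question?

No. More Müller cells and astrocytes leave ischemic explants, and some contain βIII-tubulin, so glia alone could explain it.

2. What should you do with the coverslips?

Stain them for the glial marker GFAP. With eye identity hidden, count slender, unbroken, tubulin-positive, GFAP-negative fibers crossing a contour 200 µm outside each explant.

3. Which result would support improved regrowth in culture?

Those counts, averaged per retina, would need to be consistently higher in left eyes than in the same rats' right eyes.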